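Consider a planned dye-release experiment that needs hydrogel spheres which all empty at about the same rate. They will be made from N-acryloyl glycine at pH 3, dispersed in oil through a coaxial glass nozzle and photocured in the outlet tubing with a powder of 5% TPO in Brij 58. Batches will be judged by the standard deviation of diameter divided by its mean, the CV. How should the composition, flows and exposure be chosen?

Diffusion time scales with diameter squared, so a sphere twice as wide takes about four times as long to empty. Diameter originates at the nozzle, while cure builds up along the tubing. The settings follow from treating these in order.

First, everything in the feed passes through the nozzle, including nineteen parts of surfactant for each part of TPO. At the film loading of 0.1 wt% powder, the CV exceeds 50%. A shift toward jetting from lowered interfacial tension is the leading explanation, with nanoparticle effects and stray-light curing also possible. All point to the decisive step, which is to use 0.001 wt%. For 10 g of feed, include 0.10 g of a 0.1 wt% powder stock.

Second, breakup also depends on the oil's drag. Run the feed at 60 µL/h and the oil at 2400–3600 µL/h for a CV of roughly 5%. Expect about 15% at 4800 µL/h.

Third, each droplet must form a network with little initiator, so use 25 wt% monomer, which gels without debris in about 15–30 minutes. A 10 wt% feed leaves fragments and turbidity after 15–20 minutes even with 0.01 wt% powder, a sign of incomplete gelation, if only a visual one.

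Fourth, exposure equals illuminated volume divided by total flow. Start at about 20 minutes, which gives over 90% conversion. With oil at 2400 µL/h, that requires 820 µL of lit tubing. Judge the spheres directly, because at 10 wt% monomer even ten film gel times can leave droplets undercured.

Finally, debris calls for longer residence. Slowing the oil to reach about 30 minutes lessens visible debris at 10 wt%, but yields misshapen, partly fused particles. Longer tubing at unchanged flow may or may not avoid this, so examine the shapes.

For the release experiment, adopt 0.001 wt% powder and 25 wt% monomer, and correct any undercure with exposure first.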